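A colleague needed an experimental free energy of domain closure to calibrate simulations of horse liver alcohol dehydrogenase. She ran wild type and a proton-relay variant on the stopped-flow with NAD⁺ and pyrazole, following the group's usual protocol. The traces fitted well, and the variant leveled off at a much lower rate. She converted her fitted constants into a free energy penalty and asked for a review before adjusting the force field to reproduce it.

The penalty is not ready to use, because it may describe pyrazole chemistry. After binding to closed enzyme, pyrazole gives up a proton and forms an adduct. That process is first-order, so saturation cannot hurry it, and a damaged relay can make it the bottleneck. Assigning it to closure can distort the equilibrium constant by orders of magnitude. Her good fit is no protection, since a slow step before or after pyrazole binding can fit equally well.

The essential repair is to compare traps.

1. Add trifluoroethanol, which deprotonates without making an adduct, and caprate, which arrives ionized. Treat both proteins identically.

2. Push enzyme against NAD⁺ plus trap, varying both ligands. Begin around 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Excite at 295 nm and collect at 320–340 nm.

3. With A as cofactor and L as trap, fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if undetermined, or use a hyperbola if L has no effect.

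4. Tabulate k_lim and k_lim/K_A relative to wild type. A severe loss with pyrazole alone points to its chemistry.

5. Follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches this signal and increases with pH indicates deprotonation of the ternary complex.

6. Extract closing and reopening constants from the fastest trap by global numerical integration, assigning each enzyme species its own fluorescence factor. Do not substitute k_lim. Check the implied dissociation constants against steady-state values, and discard models whose closure constants differ greatly between traps.

7. Only then calculate K = k_close/k_open and ΔΔG = −RT ln(K_variant/K_wild type).

Each tenfold error in K shifts her target by about 1.4 kcal/mol at room temperature. Even the revised target is model-dependent, because it assumes traps bind after closure and the fastest may still be partly limiting. Support for this approach is narrow, so she should confirm that one pair of closure constants describes all of her variant's data.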